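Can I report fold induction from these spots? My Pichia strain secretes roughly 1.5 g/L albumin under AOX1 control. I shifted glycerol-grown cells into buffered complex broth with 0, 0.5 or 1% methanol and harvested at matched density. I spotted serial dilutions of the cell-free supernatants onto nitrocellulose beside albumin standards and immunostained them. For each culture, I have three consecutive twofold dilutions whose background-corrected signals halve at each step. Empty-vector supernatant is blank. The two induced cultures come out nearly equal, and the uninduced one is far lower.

A hasty answer would dismiss the agreement between 0.5 and 1% as saturated staining, and you would throw out a usable measurement. That concern belongs to strong secretors growing directly on membranes over buffered complex agar. There, product collects for hours, and even methanol-free patches can look fully induced, probably because the stain has reached its ceiling. Your signals halve when the sample is halved, so the spots you are measuring are not saturated. Go ahead with the usual calculation.

1. Subtract the local membrane background from each spot, treating standards and samples alike. Your blank empty-vector sample indicates that the medium and host proteins contribute little signal.
2. Fit signal against concentration over the linear part of the albumin standards. Use standards from the same membrane, spotted in the same volume and developed for the same time.
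3. Convert each of your three proportional spots to a concentration, keeping those that fall within the standard range.
4. Multiply each concentration by its dilution factor and average the estimates for that culture. These are technical readings, so together they count as one biological replicate.
5. Calculate fold induction as the concentration with methanol divided by the concentration without it. Your harvest densities match, so dividing by density would leave this ratio unchanged.
6. Repeat with independent cultures, and report the geometric mean of the ratios with a measure of their spread. State the medium, methanol dose and harvest time.

Your methanol-free culture is the proper denominator because you measured its albumin within the working range of the assay. It does not have to be blank to serve that purpose.

If the two induced conditions still agree across replicates, report that raising methanol from 0.5 to 1% gave no detectable increase in secreted albumin under your culture conditions. You do not need to redesign the assay.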